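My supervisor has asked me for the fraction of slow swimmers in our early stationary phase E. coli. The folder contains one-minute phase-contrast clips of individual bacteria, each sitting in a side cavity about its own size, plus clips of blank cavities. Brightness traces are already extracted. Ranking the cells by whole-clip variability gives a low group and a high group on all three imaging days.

Those cavities are only cell-sized, and such confinement can send good swimmers into temporary slow spells. The low group could be inflated on all three days. I'll slide a 5-second window along each trace, calculate SD(window)/SD(blank), and, if two modes emerge, place a boundary where their weighted Gaussian fits meet. Each cell gets q, its proportion of windows beneath that boundary. Cells with q near one stay slow, whereas mean q measures time spent slow. If the persistent fraction keeps dropping as I include more footage, I have an upper bound and need longer clips.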